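A cultured neuron that fires readily just after its neighbour is patched might be classed as naturally excitable. In fact, the arriving pipette can set off a spreading calcium wave that raises excitability for several minutes, so early recordings overstate normal firing.

Likewise, poor survival of stimulated T cells from the dura, the membrane around the brain, might seem intrinsic. Yet survival is reportedly better when tissue digestion follows stimulation, possibly because freshly digested cells are stressed. In each case, a consequence of the procedure looks like a property of the cells.

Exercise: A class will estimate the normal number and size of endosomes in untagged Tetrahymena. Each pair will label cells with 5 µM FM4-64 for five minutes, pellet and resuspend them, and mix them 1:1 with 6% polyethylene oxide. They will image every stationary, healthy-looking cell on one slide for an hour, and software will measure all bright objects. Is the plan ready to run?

Solution: The cells are alive and confined throughout, so they have an opportunity to respond to the method. Mounting matches the pipette and the digestion, although the mechanisms need not be shared. Here the response, possibly to stress, is the formation of apparent multivesicular phagosomes that accumulate FM4-64. The software would call them endosomes, exaggerating mean size and making counts unreliable.

The plan therefore needs revision. Waiting helps the neurons, but affected Tetrahymena become more numerous with time, especially in this polymer. The instructor should follow a slide beforehand and set a replacement time. Students should mount fresh cells often and search each cell's depth in the dye channel for phagosome-sized bodies holding smaller vesicles. Using one agreed rule, they should image only cells with few or none. They should reject affected cells entirely, since erasing the large objects would leave other trafficking that may also be disturbed.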